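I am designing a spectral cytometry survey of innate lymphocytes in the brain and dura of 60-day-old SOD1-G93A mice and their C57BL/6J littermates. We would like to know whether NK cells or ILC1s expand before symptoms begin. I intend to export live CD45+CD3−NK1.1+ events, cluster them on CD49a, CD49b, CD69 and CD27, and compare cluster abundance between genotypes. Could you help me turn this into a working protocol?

Validate the export gate first, because none of your clustering markers would reliably expose a myeloid cluster. In spinal cord from symptomatic mice of this strain, around 140 days old, microglia and other myeloid cells stain for NK1.1 more often than in controls. That holds for at least one panel, though not in every laboratory's hands. For young brain and dura, it is simply a reason to look.

Add CX3CR1, F4/80, CD11b and NKp46, and use Fc block. For each tissue, prepare an unstained sample for unmixing, a tube lacking only anti-NK1.1, and a matched isotype tube. Use spleen as your positive reference.

In both genotypes, overlay the events you would export on CD45, CX3CR1 and F4/80. If hardly any are CD45-intermediate CX3CR1+ microglia or CD45-high F4/80+ cells, these are not skewing your survey. If many are, try removing them and recounting, even where their NK1.1 is only background. Keep cells whose sole myeloid-looking feature is CD11b, which mature NK cells express.

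Then cluster the nonmyeloid NKp46+ events, using CD49b and CD49a to help distinguish NK cells from ILC1s.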